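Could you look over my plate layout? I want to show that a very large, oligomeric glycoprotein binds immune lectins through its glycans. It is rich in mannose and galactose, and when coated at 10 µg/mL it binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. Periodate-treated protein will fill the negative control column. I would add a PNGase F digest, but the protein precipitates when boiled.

Your negative column could give the highest MGL reading on the plate. Periodate destroys many outer sugars but spares 3-substituted galactose and GalNAc, perhaps leaving them more accessible. On galactose-rich hemocyanins, the expectation is more MGL binding and less mannose receptor binding. Your protein may differ, so proceed as follows.

First, make oxidation an experimental variable, with several doses beside native and mock-treated wells. Interpret each receptor independently.

Second, digest without boiling. Heat the protein for 15 minutes at 60 °C in 130 mM glycine and 2.5 mM EDTA, pH 8.6. Cool it, add PNGase F, and incubate for 24 hours at 37 °C. Carry an enzyme-free sample alongside, and restore calcium before assaying. MGL binding may not move, since O-glycans and some N-glycans remain.

Third, challenge any gain. Reduce residual aldehydes, confirm inhibition by EDTA and GalNAc on the oxidized material, and run an oxidized glycoprotein that MGL normally ignores.

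Finally, map surviving sugars with labeled plant lectins, and describe neither preparation as glycan-free.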